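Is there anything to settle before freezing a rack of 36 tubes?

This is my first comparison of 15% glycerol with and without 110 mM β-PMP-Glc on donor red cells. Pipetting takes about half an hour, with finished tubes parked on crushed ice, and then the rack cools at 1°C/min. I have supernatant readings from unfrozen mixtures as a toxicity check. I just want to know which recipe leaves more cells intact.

Settle what happens between mixing and cooling, because it can reverse your answer. Parked on ice, the glucoside tubes may finish 10–20 percentage points behind the controls. Given 5–10 minutes at room temperature, they should lead by a comparable margin.

Simply moving the rack onto the bench would leave the first tubes waiting too long and the last hardly at all. Predispense the cells, divide them into manageable runs, and add medium by the clock so each tube gets 10 warm minutes. Put plain glycerol tubes in every run.

That interval has little independent support, so spend one run on 0, 5, 10 and 30 minutes at both temperatures, with controls for each. Judge by hemolysis after thawing. Your toxicity check cannot find the window, because unfrozen cells tolerate exposures long enough to reduce their freezing survival.

Also resist diluting the additive to cover the extra tubes. At 55 mM it can do net damage, so any new concentration needs its own frozen comparison.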